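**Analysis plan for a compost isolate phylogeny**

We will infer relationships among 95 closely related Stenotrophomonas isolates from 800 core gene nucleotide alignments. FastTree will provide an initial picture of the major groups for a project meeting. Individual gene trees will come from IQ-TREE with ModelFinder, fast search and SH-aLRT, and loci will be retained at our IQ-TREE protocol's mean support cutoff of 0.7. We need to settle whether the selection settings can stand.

A support cutoff can lose most of its selectivity when it is set with IQ-TREE and then applied to FastTree gene trees of close relatives. In this design, FastTree supplies only the overview, and every score used for selection comes from the program for which the cutoff was set. No comparison between programs is therefore required.

We will average each gene tree's internal supports, divide by 100 and retain loci scoring at least 0.7. We will check and report the fraction retained, with the program and cutoff, and proceed with the settings unchanged.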